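Dear student,

A hasty reader of magnetic resonance spectra from inflamed mouse lumbar cord would see one peak rise and announce more myo-inositol. That is the peak's usual name in the brain. In the cord it probably comes mostly from glycine, which is plentiful there and resonates in almost the same place.

Something similar awaits anyone blotting gasdermin D, a cell-death protein, from macrophage-like cells carrying mycobacteria. Two fragments can run almost together, and only one lines up with the form that punctures membranes. Measuring the pair exaggerates activation. In each case, a shared position lets something else be counted as the thing we came looking for.

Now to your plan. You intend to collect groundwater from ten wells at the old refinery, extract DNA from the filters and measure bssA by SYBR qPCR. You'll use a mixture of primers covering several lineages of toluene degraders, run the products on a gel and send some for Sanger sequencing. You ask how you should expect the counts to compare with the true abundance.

Your band, like that peak and that doublet, can have several occupants. Broad primers may amplify unrelated genes of about the right length, and SYBR will report them as bssA. Instead of one intruder you may have hundreds, each too scarce to disturb a Sanger trace. The gel and the read can both look right while most distinct sequences remain unidentifiable as target.

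So expect counts that may be inflated, and don't describe them as conservative. I can't tell you the net error, since extraction losses and missed variants pull the other way.

Sample uncontaminated wells too, and deep-sequence their products alongside high and low plume samples. Cluster at about 97% identity, search a general database and read the annotations. Then see whether the plume still exceeds background when each count is multiplied by its proportion of target reads. If it doesn't, or that proportion is small, rebuild your primers from confirmed local sequences and retest.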